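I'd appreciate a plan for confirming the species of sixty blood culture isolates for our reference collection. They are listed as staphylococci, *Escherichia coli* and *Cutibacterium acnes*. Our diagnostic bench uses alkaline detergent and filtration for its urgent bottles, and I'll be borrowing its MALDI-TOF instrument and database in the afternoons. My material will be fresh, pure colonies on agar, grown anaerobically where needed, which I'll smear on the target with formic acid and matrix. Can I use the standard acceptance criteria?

Yes, run them as ordinary identifications and use the standard criteria.

The trouble with *C. acnes* arises when it is prepared straight from positive blood culture broth. Brij 97/CAPS lysis followed by filtration misses it, although most other species are identified. Results differ between labs, which is why a bench using that route should check it with seeded bottles and keep subcultures running.

You are starting from colonies. Your cells never meet the lysis buffer or the filter, and you pick visible growth, so the amount on the spot does not depend on recovery from broth. Colony-grown *C. acnes* is identified on the same instruments and databases that miss it in the direct preparation. Whatever causes that failure, your route bypasses it, and sharing the instrument makes no difference.

Calibrate as usual, spread a thin film of each colony, add formic acid and let it dry. Overlay with matrix, dry again and acquire the spectra. Enter each species name that meets the usual threshold in the collection record, treating the *C. acnes* isolates just like the rest.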